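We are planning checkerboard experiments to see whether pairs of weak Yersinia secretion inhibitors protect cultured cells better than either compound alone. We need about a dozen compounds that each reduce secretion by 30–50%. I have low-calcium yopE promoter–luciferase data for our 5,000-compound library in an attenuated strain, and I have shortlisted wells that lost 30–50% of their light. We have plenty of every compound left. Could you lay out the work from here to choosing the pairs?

Rebuild the shortlist by measuring secretion across all 5,000 compounds. The promoter responds to blocked secretion through feedback that appears to need roughly 70% inhibition or more. Your partly dimmed wells may therefore contain strong blockers or expression inhibitors, while the compounds you want may be fully bright. Widening the window is unlikely to find them, qPCR has the same weakness, and growth rescue is an unproven substitute.

1. Calibrate by titrating known inhibitors, including a partial one, and plotting each assay's signal against secretion on gels. The feedback threshold rests on sparse evidence, so your reporter data could still serve if they prove to track partial inhibition.

2. Grow a YopM–β-lactamase strain at 26 °C in low calcium. Put 25 µl in each well of 384-well plates, add compounds at about 50 µM, and hold at 37 °C for two hours. Include vehicle and secretion-null wells. Centrifuge, add 10 µl of supernatant to 10 µl of 500 µg/ml nitrocefin, and measure absorbance at 490 nm 30 minutes later.

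3. Compute inhibition as 1 − (A_compound − A_null)/(A_vehicle − A_null), taking cell density into account. Base the cutoff on replicate scatter, aiming to resolve about 30%. Retain reproducible hits even if their light output was normal.

4. Remove toxic compounds and β-lactamase inhibitors. Confirm the rest on gels of native effectors and translocators, which may be affected differently.

5. Retest hits that lower expression at 37 °C in high calcium, with an lcrF deletion to show that the signal can fall further. A drop confined to low calcium suggests feedback. A drop in both media suggests an expression effect, so check unrelated genes and virulence plasmid copy number.

6. Measure translocation into host cells for each candidate, watching for toxicity. Compounds acting only on translocation would need a separate cell-based primary screen.

Then choose your pairs from the nontoxic compounds whose measured secretion inhibition is 30–50%.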